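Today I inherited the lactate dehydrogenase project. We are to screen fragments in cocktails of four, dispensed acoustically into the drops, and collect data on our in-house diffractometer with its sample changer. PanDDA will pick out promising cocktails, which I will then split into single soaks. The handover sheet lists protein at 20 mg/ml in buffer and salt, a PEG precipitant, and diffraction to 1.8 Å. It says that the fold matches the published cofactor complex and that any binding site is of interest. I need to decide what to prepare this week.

There is no NAD anywhere in this recipe. That means I probably have apo crystals, and the loops around the cofactor site may sit differently in each one. PanDDA would report that variation as events whatever the X-ray source. With cocktails, each false lead also costs me four follow-up soaks. The resolution and overall fold tell me little about those few residues.

I'll first compare the apo and holo structures around the site, looking for unbuilt residues, weak density and raised B-factors. If the cofactor orders the region, or I can't decide, I'll use holo crystals. It is tempting to keep every pocket open, but compounds that bind in place of NAD would probably bind other dehydrogenases as well.

The main job this week is therefore to grow crystals with saturating cofactor. I'll start with 5 mM NAD in the 20 mg/ml stock, roughly a tenfold excess over subunits. I want L/(L + Kd) above 0.95, where L is the free NAD after dilution into the drop, so I need to look up Kd and add more if binding is weak. Leaving it on ice for 15–30 minutes is just a precaution. Pyruvate and oxamate stay out because I want their pocket sampled.

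Next I'll do a mock soak with our intended DMSO level and duration, and check cofactor density and loop order. If occupancy slips, NAD goes into the soak too.

This remedy rests on little direct evidence, and NAD may not settle every loop here. I'll test it with about 40 solvent-only crystals and a few cocktails. If events keep appearing in one place, I'll complete the ground-state model, termini included, and reconsider the protein state if they persist.

Once screening starts, I'll examine spare density beside convincing ligands for real conformational changes. Confirmed binders will still need an inhibition assay.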